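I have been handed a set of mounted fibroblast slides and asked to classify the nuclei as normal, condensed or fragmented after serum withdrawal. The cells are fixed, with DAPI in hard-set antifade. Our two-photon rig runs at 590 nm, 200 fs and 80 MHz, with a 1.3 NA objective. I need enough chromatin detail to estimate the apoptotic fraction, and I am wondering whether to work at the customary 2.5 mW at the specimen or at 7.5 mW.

My instinct is to cube the power ratio, expect 27 times the fading and stay dim. That is wrong for these slides. Across 2.5–10.5 mW their bleaching grows at most quadratically, so tripling costs me 3–9 times the rate. I'll plan around nine.

I should also get roughly six times the signal, which means much shorter exposures. Whether I lose more dye for the photons I need is an open question, and a spare slide can answer it.

I'll give six unused fields a quick reference exposure at 2.5 mW, then run three at each power until fading shows. The gain stays put, set so that even condensed nuclei don't clip. For each nucleus I'll total the counts above background, divide by its reference brightness, and plot the proportion of signal remaining against that.

I'll also look for structural damage, which I could mistake for apoptosis. If there is none and the 7.5 mW trace holds up at least as well, I'll classify at 7.5 mW. If either test fails, I'll use 2.5 mW.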